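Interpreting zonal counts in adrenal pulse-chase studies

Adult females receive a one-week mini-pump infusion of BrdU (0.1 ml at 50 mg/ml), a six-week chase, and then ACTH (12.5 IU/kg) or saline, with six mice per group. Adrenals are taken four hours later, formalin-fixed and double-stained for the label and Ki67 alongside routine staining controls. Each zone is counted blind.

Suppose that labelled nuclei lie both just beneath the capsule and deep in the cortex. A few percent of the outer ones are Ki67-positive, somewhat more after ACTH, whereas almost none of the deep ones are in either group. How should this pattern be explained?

Let's start with what each marker records. BrdU marks cells that made DNA during the infusion, along with descendants that have not diluted it away, while Ki67 marks cells in cycle at collection. The adrenal cortex proliferates mainly near its surface and displaces cells inward, so we should ask whether our treatments could mimic that arrangement.

BrdU does more than label, since it can slow division or arrest cells. We deliver 5 mg over a week, roughly 30 mg/kg per day, which is an ordinary labelling dose. To explain the pattern, it would have to arrest deep cells almost completely while sparing outer cells from the same infusion. That is unlikely, and deep cortical cells rarely divide anyway. It might trim the outer percentage, but both groups had the same BrdU, pump and solvent, so these cannot readily explain the ACTH difference.

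Next, handling and injection release endogenous ACTH, so our saline mice are not wholly unstimulated. That would tend to narrow the difference we see. Finally, formalin masks epitopes, and the acid or heat used to expose BrdU can weaken Ki67 staining. We would need a loss confined to the deep cortex, however, and positive outer nuclei in the same small section make that improbable.

We can therefore read this as outer proliferation followed by inward displacement. Some labelled cells or their daughters moved deep, differentiated and largely left the cycle. Others stayed beneath the capsule, divided rarely enough to retain label, and include cells still able to cycle and respond to ACTH. Four hours is too short for a full division, so the rise most likely reflects already poised cells becoming detectably Ki67-positive. The outer population behaves like a slowly cycling progenitor reserve, although proving that it contains stem cells would take lineage tracing.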